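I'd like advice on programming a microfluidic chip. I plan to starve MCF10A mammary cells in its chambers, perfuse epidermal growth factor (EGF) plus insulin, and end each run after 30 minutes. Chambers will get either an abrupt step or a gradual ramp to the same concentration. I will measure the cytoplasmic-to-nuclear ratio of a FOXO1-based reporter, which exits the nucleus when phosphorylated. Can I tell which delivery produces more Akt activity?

You will need longer runs. When starved MCF10A cells get EGF plus insulin, that reporter becomes specific to Akt only about an hour later. Your whole recording falls inside that hour, so a difference between chambers could not be pinned on Akt alone.

For each delivery pattern, perfuse vehicle, your working dose of the Akt inhibitor MK2206, or a several-fold higher dose for 30 minutes beforehand, and maintain it during stimulation. Titrate a second inhibitor, ipatasertib, likewise. Include a medium-only switch, and if that raises the ratio, adjust the flow handling and repeat.

Image every 5–15 minutes for about 12 hours, since possible saturation during the first 4–8 could conceal differences. Find when each drug suppresses the response.

If the opening minutes are essential, first try immunoblotting matched cultures for phosphorylated Akt or its substrate PRAS40, though that cannot track living cells. On the chip, omit at least the first hour and compare each cell's median ratio within the later period validated by both drugs.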